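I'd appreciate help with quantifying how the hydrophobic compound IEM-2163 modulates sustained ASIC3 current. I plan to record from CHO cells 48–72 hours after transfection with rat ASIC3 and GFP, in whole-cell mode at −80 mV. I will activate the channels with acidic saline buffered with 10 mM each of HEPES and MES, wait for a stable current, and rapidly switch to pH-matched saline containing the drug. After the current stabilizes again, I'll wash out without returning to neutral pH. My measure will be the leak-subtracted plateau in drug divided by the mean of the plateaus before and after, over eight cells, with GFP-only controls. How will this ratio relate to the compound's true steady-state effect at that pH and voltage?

The ratio should directly estimate the compound's steady-state effect on sustained current at that concentration, pH and voltage, with values above one indicating potentiation and values below one indicating inhibition. Averaging the flanking plateaus compensates for roughly linear rundown, and leak subtraction keeps background current from pulling the ratio towards one.

What could undo this is the rapid switch itself, since a flow disturbance or brief pH mismatch can produce transients on application and washout that resemble drug action. To bias your ratio, though, these would have to persist into the measurement windows. Switching artefacts typically settle within roughly a second, and you wait for a stable plateau each time. Your solutions are also well buffered and pH-matched, and staying acidic prevents the desensitised channels from recovering and giving a fresh peak. Any lasting effect on background current would appear in the GFP-only cells.

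Switching transients therefore won't materially affect this measure, and the mean ratio across your eight cells should closely reflect the true steady-state modulation.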